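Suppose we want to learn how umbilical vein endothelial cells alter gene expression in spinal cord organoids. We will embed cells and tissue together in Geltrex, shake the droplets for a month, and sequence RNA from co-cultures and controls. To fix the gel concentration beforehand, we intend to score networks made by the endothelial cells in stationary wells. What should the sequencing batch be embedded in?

Usable samples require surviving droplets and networks on tissue. Stationary endothelial wells measure neither. Brain endothelial cells scarcely connect alone in 80% Geltrex but form networks on cerebral organoids, possibly delivered by gel breakdown; 60% generally branches more but breaks easily during collection and shaking. It follows that the wells could reject a usable gel here too. For spinal tissue, pilot about ten organoids each at 60% and 80%, equally dosed, plus 80% without added cells. Count breakages and stain for CD31. Sequence at 80% if networks form, choosing 60% only if it survives and improves them.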